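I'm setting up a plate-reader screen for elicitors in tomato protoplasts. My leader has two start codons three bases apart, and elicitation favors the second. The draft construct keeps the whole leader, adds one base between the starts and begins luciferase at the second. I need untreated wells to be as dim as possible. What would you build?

I would make two more changes together. Give the first start a strong, adenine-rich Kozak context with a purine at −3, and add 15 spacer nucleotides, making your gap 19. Your frameshift diverts only ribosomes that initiate at the first start, while those scanning past still make luciferase. Either change alone may leave background, and induction can survive both, even without the native downstream coding sequence. This rests on one leader, so read the combination beside each single change and your draft, in mock and elicited wells, before screening.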